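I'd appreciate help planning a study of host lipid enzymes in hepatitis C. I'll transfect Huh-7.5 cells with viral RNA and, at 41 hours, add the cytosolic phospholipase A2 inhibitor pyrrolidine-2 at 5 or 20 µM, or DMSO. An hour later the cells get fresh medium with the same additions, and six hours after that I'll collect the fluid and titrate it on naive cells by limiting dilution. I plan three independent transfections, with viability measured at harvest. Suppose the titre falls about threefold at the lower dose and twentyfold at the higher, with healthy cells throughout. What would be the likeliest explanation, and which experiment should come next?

Let's begin with what the titration assumes. Limiting dilution was developed for viruses whose infectious units are stable, act independently and reveal themselves in a well once the original fluid is diluted away. Cell-culture HCV meets those needs well enough when we stain for infected cells. Inhibitor comes along with it, but at the endpoint it will usually be diluted by a hundredfold or more, so carry-over is unlikely to produce a twentyfold drop.

What we can't assume is that titre tracks particle number, as it roughly does for a uniform virion. HCV particles carry variable amounts of lipid and apolipoprotein, and their infectivity varies accordingly. A lipid enzyme inhibitor could therefore give us fewer particles, poorer particles or both. The loss of infectivity is real either way.

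Could we simply be suppressing replication? The cells have had 41 hours to accumulate RNA and protein, and we treat for only seven, so that is unlikely to explain twentyfold. Selectivity deserves more attention, because 5 to 20 µM is well above what inhibits the isolated enzyme. Protein binding and membrane partitioning reduce the free concentration, but dose dependence and healthy cells alone don't identify the target.

Our likeliest explanation is that cytosolic phospholipase A2 activity supports the assembly of infectious particles, probably by supplying arachidonic acid. Next we should repeat the treatment with and without albumin-bound arachidonic acid, using oleic acid as a comparison, and measure infectivity, core and viral RNA both in the fluid and in washed cells. If infectivity falls in both compartments while cellular RNA holds steady, we have an assembly defect, whereas intracellular accumulation points to secretion. Less infectivity per unit of released core indicates poorer particles. Selective rescue by arachidonic acid would tie the effect to this pathway, and we could then confirm the enzyme by knockdown.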